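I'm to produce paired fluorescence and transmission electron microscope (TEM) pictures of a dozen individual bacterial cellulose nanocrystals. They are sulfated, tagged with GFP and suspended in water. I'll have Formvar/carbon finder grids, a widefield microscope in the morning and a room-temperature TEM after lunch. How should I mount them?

The specimen starts wet and ends in a vacuum, yet position is my only way of recognizing anything. Unattached particles get pulled about as the liquid around them evaporates, however well dispersed they were.

If I photograph these crystals wet, they'll shift and clump over lunch, and I'll pair spots with bare film or the wrong crystals. Drying first would anchor them, but this GFP label loses much of its brightness that way.

So they need holding before the first picture. Gelatin keeps them separate, fluorescent and stationary without hiding them in TEM. I'll mix 0.002 mg/mL crystals with an equal mass of 2% gelatin, warm at 45 °C for 15 minutes, and cool to room temperature. Then I'll leave 5 µL on a grid for 2 minutes, blot and photograph promptly. Once dry, it goes into the TEM unwashed and unstained, where I'll confirm that each crystal has the same neighbors.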